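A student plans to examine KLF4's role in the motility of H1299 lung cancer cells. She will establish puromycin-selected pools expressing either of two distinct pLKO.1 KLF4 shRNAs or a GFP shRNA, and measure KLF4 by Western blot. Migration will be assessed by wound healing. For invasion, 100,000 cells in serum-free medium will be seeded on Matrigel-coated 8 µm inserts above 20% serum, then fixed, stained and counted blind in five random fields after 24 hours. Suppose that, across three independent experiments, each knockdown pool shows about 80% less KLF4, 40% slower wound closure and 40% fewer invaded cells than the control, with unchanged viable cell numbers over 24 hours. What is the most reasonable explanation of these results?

I first wonder whether the hairpins are silencing something besides KLF4. Either could, but two distinct sequences would need to produce similarly sized motility defects through unrelated targets, alongside matching KLF4 depletion. That is much less likely than an effect of their shared target. The GFP hairpin could have its own effect, but it would need to raise motility by about two-thirds to create this difference. Lentivirus and puromycin are common to all the pools, and pooling limits clonal quirks.

Next I ask whether there are simply fewer cells available to move. Viable numbers are unchanged over the assay period, which argues strongly against that. Serum-free seeding could conceivably stress knockdown cells selectively, but it would have to remove roughly 40% within a day, despite serum diffusing up from below, and I would still need to explain the wounds.

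Finally, I consider what the Matrigel insert measures. Cells must attach, move towards serum and squeeze through pores as well as penetrate matrix. A 40% fall in invaded cells alongside 40% slower wound closure is about what reduced movement alone could produce, so I needn't invoke a separate defect in matrix degradation.

My reading is that KLF4 supports motility in H1299 cells under these conditions, and that depleting it slows migration and thereby reduces invasion. Its tumour-suppressive role in other settings doesn't overturn this, since its effects depend on context. Rescue with hairpin-resistant KLF4 would strengthen an already reasonable conclusion.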